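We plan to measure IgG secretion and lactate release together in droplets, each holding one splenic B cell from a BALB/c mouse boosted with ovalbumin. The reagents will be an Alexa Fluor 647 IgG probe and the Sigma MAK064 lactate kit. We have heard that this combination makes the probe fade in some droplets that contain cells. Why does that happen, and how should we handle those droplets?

Oxidation is the likely cause, possibly from cellular NADPH oxidase or the kit reacting with secreted material. Fading therefore cannot serve as an oxidase readout. Expect it in roughly 10–60% of occupied droplets.

1. Calculate each droplet's percentage fall from first to lowest subsequent whole-droplet intensity, because bead-to-droplet ratios can hide fading.
2. Flag falls exceeding the median plus three standard deviations of occupied, kit-free droplets, which stay stable.
3. Record flagged IgG as unmeasurable but keep the lactate values, since discarding these cells biases lactate downward.
4. Take population IgG from a parallel kit-free run.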